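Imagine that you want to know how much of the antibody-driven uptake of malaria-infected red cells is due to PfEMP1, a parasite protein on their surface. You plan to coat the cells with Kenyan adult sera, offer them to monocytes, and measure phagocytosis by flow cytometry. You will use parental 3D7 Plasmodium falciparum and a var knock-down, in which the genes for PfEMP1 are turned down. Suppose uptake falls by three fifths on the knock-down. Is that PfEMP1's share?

The detail to notice is that the remaining two fifths are being credited to other antigens on the strength of one baseline. When we measure IgG binding in 3D7 or E8B, a var knock-down retains about double the signal of a line without SBP1, a protein that traffics PfEMP1. Residual PfEMP1 is the leading suspect. If that extra antibody also drives uptake, your answer will shift with the baseline.

So run a comparison with a few reactive sera. Include a matched SBP1 knockout if you can get one. Otherwise, try mild trypsin. Take intact parental and knock-down cells, all pigmented trophozoites, and hold them in PBS at 37 °C for 15 minutes with or without 10 µg/mL TPCK-treated trypsin. Don't go up to 1 mg/mL, where you also cleave other surface antigens called RIFINs. Add inhibitor and wash.

Split each preparation. Stain one portion for IgG with sera at 1:10, subtracting the uninfected-cell geometric mean and then the mean for malaria-naive sera. Use the other portion for phagocytosis, subtracting that preparation's uptake with naive sera.

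For each readout, let P be the untreated parent, K the untreated knock-down, and T the knockout or treated knock-down. If T is lower than K, calculate both (P − K)/P and (P − T)/P. If trypsin affects only the parent, keep K as your conservative baseline. If it fails to lower even the parent, check your enzyme or find a knockout.

There is a question at the back. "Do we actually know the trypsin trick will work for uptake?"

No. It brings IgG binding on the 3D7 knock-down to about the knockout level with Kenyan adult sera, but uptake need not follow binding, and neither treatment is proven to remove PfEMP1 alone. That is why you measure uptake on both baselines yourself. Run the small comparison first, and if the two shares differ, report both.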